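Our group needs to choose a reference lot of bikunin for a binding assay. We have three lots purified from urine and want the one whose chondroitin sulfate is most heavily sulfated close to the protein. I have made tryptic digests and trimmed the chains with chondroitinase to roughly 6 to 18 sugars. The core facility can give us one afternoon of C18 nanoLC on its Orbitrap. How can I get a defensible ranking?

Run every lot in positive mode only, and rank them by sulfate counts calculated from intact precursor masses. Although sulfate is labile, gentle nanospray appears to leave most of it attached. Extensive loss comes with HCD fragmentation, so use fragments for identification only. Negative mode would give poor peptide sequencing, and alternating polarities would cost you weak precursors.

1. Spray at about 1.8 kV with 0.2% formic acid in the solvents. Record MS1 across m/z 600–2000 at 120,000 resolution.

2. Within three-second cycles, fragment charges 2+ to 7+ at 30% and 40% HCD energy. Record from m/z 100 at 30,000 resolution.

3. Search semitryptic peptides with a serine modification of 993.2809 + 379.1115k + 79.9568s, defined entirely as a neutral loss. Here k counts disaccharides past the unsaturated hexasaccharide, and the sulfate number s runs from zero to k + 3. Allow 5 ppm for precursors and 20 ppm for fragments, and trace longer chains by hand.

4. Demand three or more b/y ions, m/z 362.11, and either bare peptide or a linker ladder. Seeing 380.12 too supports at least eight sugars.

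5. Correct the neutral monoisotopic precursor mass M for adducts and other modifications. Solve s = (M − peptide − 993.2809 − 379.1115k)/79.9568, keeping integer compositions within 10 ppm.

6. Exclude phosphate from the count. Phosphoxylose adds 212.0086 Da to the bare peptide, compared with 211.9991 Da for sulfated xylose.

7. Test your source, since the evidence is from one instrument setup with no direct polarity comparison. Expect roughly one sulfate per GalNAc near the bikunin linker. Traces 79.9568 Da apart that separate support real glycoforms, while identical profiles suggest source fragments. With substantial loss, regard counts as minimums and repeat with softer settings.

8. Rank the lots by peak-area-weighted mean s at matching peptide and chain length. Treat differences within repeat-injection scatter as ties.

This ranking reflects sulfate totals. If binding depends on their positions, you will probably also need negative-mode fragmentation.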